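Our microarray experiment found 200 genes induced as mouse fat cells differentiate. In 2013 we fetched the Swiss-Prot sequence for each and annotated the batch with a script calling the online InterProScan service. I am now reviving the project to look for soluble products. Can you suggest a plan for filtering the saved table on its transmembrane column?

Rebuild that column first by running TMHMM and SignalP yourself on all 200 sequences. Swiss-Prot is part of UniProt, and back then the service could silently skip helix predictions for exact UniProt matches, reportedly for licensing reasons. A single changed residue recovered them. Your filter could thus pass membrane proteins as soluble, so read each blank as undetermined until retested.

The evidence is anecdotal. Before reusing your script, send it a known UniProt membrane protein, both intact and with one substitution. If only the variant shows helices, keep using the standalone predictors.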